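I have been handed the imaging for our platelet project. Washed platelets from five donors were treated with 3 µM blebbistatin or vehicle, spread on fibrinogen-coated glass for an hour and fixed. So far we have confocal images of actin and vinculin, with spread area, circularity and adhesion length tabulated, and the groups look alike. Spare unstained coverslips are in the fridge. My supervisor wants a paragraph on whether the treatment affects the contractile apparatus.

I cannot write "no effect" from these tables. Platelets need little myosin activity to build a normal-looking cytoskeleton, so they can lose about half their traction and keep their shape. Remeasuring adhesion length more sharply would hardly help. I need to measure packing inside the structures.

I will image phalloidin and myosin IIA by STED with 20 nm pixels. For profiles drawn perpendicular to bundles, I will divide background-subtracted integrated intensity by full width at half maximum. For myosin, I will segment at one threshold and take each cell's median cluster intensity. Both should fall.

Separate coverslips go to vinculin STORM with Alexa Fluor 647. Inside adhesions, I will run DBSCAN, starting at 17 nm and 15 points, and calculate cluster area and localisations divided by that area. I expect larger, sparser clusters.

Each donor's pair must be stained and imaged together with identical settings. I will sample 20 to 50 cells per condition blind, average within cells and compare paired donor summaries. The evidence for these readouts is thin, so I will pilot them and check force on microposts.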